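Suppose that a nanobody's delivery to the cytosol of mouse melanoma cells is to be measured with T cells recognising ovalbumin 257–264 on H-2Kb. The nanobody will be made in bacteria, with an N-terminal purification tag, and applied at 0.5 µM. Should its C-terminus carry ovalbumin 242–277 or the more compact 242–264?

Either design infers location from a signal that other material might supply, and any such contribution inflates the estimate. Soluble milk proteins, for example, can float with carbonate-extracted membranes, possibly through trapping or aggregation, and be misclassified as membrane-bound. Here, undelivered nanobody could stimulate T cells and make a poor carrier seem efficient.

The shorter design is the suspect. In a human antibody system, an epitope ending at its C-terminal anchor loads surface MHC-I directly. A native tail prevents this, but needs at least seven residues, preferably 13–16, to be processed. These lengths may differ for H-2Kb.

Start with 242–277 and compare a few other tails. Keep the strongest construct that activates T cells after 18 hours of loading at 37 °C, but not after 3 hours at 4 °C.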